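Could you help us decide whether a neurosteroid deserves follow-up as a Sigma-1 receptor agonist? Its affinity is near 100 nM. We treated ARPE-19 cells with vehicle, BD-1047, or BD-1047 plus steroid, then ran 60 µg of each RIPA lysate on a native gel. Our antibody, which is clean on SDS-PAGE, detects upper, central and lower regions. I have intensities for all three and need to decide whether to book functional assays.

The usual calculation pools everything above the lowest region as oligomer, but your upper region is probably unrelated to the receptor. An antibody can be specific after denaturation yet bind background in native samples. Including that signal compresses drug effects, so you could abandon a real agonist.

First, blot parental and knockout lysates together at 25 and 60 µg. Reject any region that remains in the knockout. Expect the upper one to remain, and to weaken at 25 µg, although weakening alone is inconclusive. The evidence for this pattern is narrow, so let your own controls decide.

Next, check that three hours of 2 µM BD-1047 on intact cells transfers signal from the lower region to the central one. Then score each lane as central/(central + lower).

Finally, find a low antagonist dose that still stabilises oligomers, perhaps 0.05 µM, and titrate steroid against it up to a 1,000-fold excess. Include PRE-084 as a positive control. A reproducible drop relative to antagonist alone justifies the functional assays, which remain necessary because concentrated steroid could also disturb membranes.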